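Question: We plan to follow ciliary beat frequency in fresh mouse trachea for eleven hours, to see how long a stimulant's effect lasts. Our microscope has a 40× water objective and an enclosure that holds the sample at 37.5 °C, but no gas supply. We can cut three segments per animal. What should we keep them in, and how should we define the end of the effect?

Best answer: Most people would worry about cooling, but your enclosure takes care of that.

Timing how long anything lasts requires a level for it to return to, and in excised tissue that level may itself be moving. An effect then looks too long or too short, depending on which way the background goes.

Trachea slows in salts alone, which would make your stimulant seem to wear off early. With glucose it gains roughly a third in six hours and stays high, so the drug could seem permanent. The rise is unexplained, and occurs in rich medium too.

Use 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous glucose per liter. This sustains frequency for twelve hours without CO₂ or added calcium, magnesium or buffer, although you must add calcium if your stimulant depends on it. Film a vehicle-treated segment from the same mouse at every time point, and define the end as the time when the two curves meet.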